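A plant breeder naturally assumes that every round, stained object on a pollen slide is a viable grain. Some varieties, however, carry stained blobs, probably expelled cytoplasm, which inflate automated viability scores on slide after slide.

A virologist may similarly take every pair of shells in a micrograph for a properly fused geminivirus particle. Separate shells, probably tethered by DNA, have much the same silhouette and can make a defective mutant look normal. Both counts let shape vouch for identity.

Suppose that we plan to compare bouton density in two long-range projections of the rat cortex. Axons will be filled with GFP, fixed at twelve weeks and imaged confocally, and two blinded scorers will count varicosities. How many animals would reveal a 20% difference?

Here too a silhouette is scored, so mimics will recur in every replicate. Non-synaptic swellings correspond to the blobs and unfused pairs, and could give one projection a spurious lead. Axons add an opposite error, because synapses between swellings go uncounted. Results in mice differ between laboratories, so check in rats before choosing a sample size.

No single correction factor can be assumed. For each projection, match imaged axons to volume electron microscopy and measure p, the fraction of varicosities that are synaptic, and s, the fraction of presynaptic sites detected optically. Multiply raw density by p/s: hypothetical values of 0.7 and 0.9 turn 90 varicosities per millimetre into 70 boutons. Then calculate animal numbers, including uncertainty in both fractions.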